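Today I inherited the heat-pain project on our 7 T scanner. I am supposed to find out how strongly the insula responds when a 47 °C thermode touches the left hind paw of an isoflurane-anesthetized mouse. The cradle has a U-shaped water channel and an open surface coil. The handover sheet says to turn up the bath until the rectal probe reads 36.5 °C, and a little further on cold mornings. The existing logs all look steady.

Turning up the bath pushes more heat through the little patch of belly above that channel. It could be at 44–47 °C with the back around 35 °C, and these logs would look identical. My resting baseline might be as hot as my stimulus.

I'll calibrate thin fiber-optic probes in the field first. Then, with the inherited settings and a stable mouse in the bore, I'll measure contact over the channel, at mid-trunk and at the front, plus back, scalp and air. I need individual readings, especially over the channel, and the actual paw temperature for comparison.

Anything above about 39 °C underneath means I must cut heat loss. I'd build a chamber with a grid, separate floor and shell heating, and 36 °C air, then verify that core, back and belly hold within about 0.5 °C of target.

If I find a hot spot, the earlier scans need a caveat about competing noxious input. I can't promise larger insular responses afterward, since that is untested. I'd have to compare both setups.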